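Why might a badly impaired mutant look almost healthy? Yeast with few meiotic DNA breaks assemble their chromosome pairing structure poorly. Hold them in a prolonged arrest, however, and some recover, probably by accumulating more breaks. In general, a comparison loses contrast when the slower party has time to close the distance.

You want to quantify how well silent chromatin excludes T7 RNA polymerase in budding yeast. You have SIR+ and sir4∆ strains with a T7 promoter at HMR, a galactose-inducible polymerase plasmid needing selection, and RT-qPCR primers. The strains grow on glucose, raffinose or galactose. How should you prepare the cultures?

Your choice sets how long a restrained process runs before measurement, and hence how far it can catch up. The parts correspond, although the mechanisms need not:

- The impaired mutant matches the silenced strain.
- Time in arrest matches time in galactose.
- Restored pairing matches escaped transcription.

Long induction would therefore make you underrate silencing.

The chromatin blocks T7 polymerase strongly at first, then leaks: expect about 200-fold repression at two hours, against 2.5-fold in galactose-grown cells. You can omit a meiotic arrest, but you cannot omit induction, so keep it brief. Grow cells in selective 2% raffinose medium from OD600 0.15 to 0.7. Take an uninduced sample, add galactose to 2%, and sample at 0.5, 1, 2, 4 and 8 hours. Plan to compare at two hours, confirming that SIR+ is still near baseline while sir4∆ is strong.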